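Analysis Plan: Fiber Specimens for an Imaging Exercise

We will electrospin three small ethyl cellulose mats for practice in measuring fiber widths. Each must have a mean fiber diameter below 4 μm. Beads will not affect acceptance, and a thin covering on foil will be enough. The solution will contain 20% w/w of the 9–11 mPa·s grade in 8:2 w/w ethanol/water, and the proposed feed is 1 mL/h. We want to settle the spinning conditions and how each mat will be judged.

The feed rate follows from the diameter limit. Slow feeding of this solution gives fibers of about 3.5 μm, which is within specification.

A different rate would deserve testing if we needed bulk material or pores. The same solution spins continuously at 150 mL/h for short periods, although its jet can be erratic at 10–30 mL/h, so stopping at the first instability would then sacrifice a more than hundredfold gain in output. Those fibers are about 6 μm across, however, and would fail our limit. Since we can accept both beads and a small deposit, no fast run is scheduled.

The work will proceed as follows.

1. We will dissolve 2 g of ethyl cellulose in 6.4 g of ethanol and 1.6 g of water.
2. In a fume hood near 25 °C and 40% relative humidity, we will mount a 22 G needle pointing down, 20 cm above a foil-covered collector, and apply 15 kV.
3. We will spin each mat for ten minutes at 1 mL/h, noting any interruption of the jet, and then dry it.
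4. We will image fields at preselected positions with a calibrated microscope. Widths will be measured perpendicular to the fiber axis, on the stretches between beads.
5. We will report a mean and standard deviation for each mat. The mat will be the unit of replication, because fibers from one run share the same conditions.

The expected diameter lies fairly close to the limit, so every mat will be measured before use. Any mat averaging 4 μm or more will be remade after the solution and settings have been checked. We will keep the feed at 1 mL/h and accept each mat whose mean is below 4 μm.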